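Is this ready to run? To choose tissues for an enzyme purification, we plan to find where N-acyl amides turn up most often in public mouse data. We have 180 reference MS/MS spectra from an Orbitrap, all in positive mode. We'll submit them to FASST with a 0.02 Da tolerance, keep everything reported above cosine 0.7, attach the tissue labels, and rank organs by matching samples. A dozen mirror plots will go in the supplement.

Best answer: Look at what your cutoff is applied to. The score comes from a tool that gains speed by comparing simplified versions of the data, and it goes straight into a tally.

Two records can agree in abridged form and disagree in full, because the omitted details may be the ones that tell them apart. That is probably why indexed spectral searches overmatch: peaks that would argue against a hit never enter the score.

Your organ counts could therefore be badly inflated, and you might start purifying from a tissue that is merely rich in compounds with similar fragments. With lipid spectra dominated by a few shared ions, nine hits in ten can fail the same cutoff on raw data. A dozen mirror plots won't remove them.

So add a stage. FASST only nominates candidates, and each needs rescoring before it is counted. Fetch the original spectrum by its universal spectrum identifier, setting aside any you can't retrieve. Recompute the cosine on unfiltered peak lists, pairing peaks one-to-one within 0.02 Da and keeping all peaks in the denominator. Retain hits above 0.7 with, initially, at least three matched ions. Record the surviving fraction for each query, and then attach the labels and rank your organs.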